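A stress granule assay can ask whether the androgen receptor helps drug-treated prostate cancer cells gather RNA and protein into clusters. Knocking down the receptor delays clustering, but the delay vanishes under strong stress, probably because the stress overrides the receptor's help. Late sampling also misses it, as the cells catch up.

Infection tests can be equally forgiving. At a standard dose, a weakly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because bacterial loads level off. At a tenth of that dose it falls far behind. Both tests let weak and strong performers reach the same endpoint.

Try this exercise.

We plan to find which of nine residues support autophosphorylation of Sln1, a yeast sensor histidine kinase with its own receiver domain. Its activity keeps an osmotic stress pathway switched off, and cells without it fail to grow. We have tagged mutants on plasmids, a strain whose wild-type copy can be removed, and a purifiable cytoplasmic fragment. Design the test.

The tempting solution is to score colonies. A colony, however, is another endpoint that a weak performer may reach, like late granules or a full bacterial load. We should suspect that partly active Sln1 will support growth and make useful residues look dispensable. Bacterial histidine kinases can fully repress a reporter despite heavy losses of activity, though whether these yeast mutants are masked must be checked.

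Normal output cannot clear a residue without a direct autophosphorylation assay, and blots or extra plates cannot stand in for one. Purify the fragments, starting with mutants that grow. Replace the receiver aspartate with alanine in both reference and variants, so that phosphate cannot move onward, and include a control lacking the phosphoaccepting histidine. Label equal amounts with [γ-32P]ATP at times in the linear range, three times over, and compare slopes. A clearly reduced slope in a mutant that grows normally would identify an important residue that growth conceals.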